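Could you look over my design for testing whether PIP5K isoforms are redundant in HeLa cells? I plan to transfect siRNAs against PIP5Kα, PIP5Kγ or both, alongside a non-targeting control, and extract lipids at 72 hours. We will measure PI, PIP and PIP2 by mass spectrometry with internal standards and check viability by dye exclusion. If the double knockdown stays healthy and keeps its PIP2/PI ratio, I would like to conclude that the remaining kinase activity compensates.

Establish that PI holds steady before you divide by it. In MCF10A cells, this double knockdown lowers measured PI per sample without significantly reducing viability, and HeLa cells might behave similarly. Any fall in PI per cell inflates your ratios. Losing a fifth of it would conceal an equal PIP2 loss and make unchanged PIP appear 25% higher, however well your replicates agree.

Run at least three matched experiments. Correct PI against its internal standard only, and calculate a confidence interval for each knockdown relative to control. Keep PIP2/PI wherever that interval rules out a shift large enough to alter your conclusion.

For any arm that fails, try an independent measure of input, such as total protein, and check whether it can resolve the PIP2 loss you care about. It could well be too noisy. In that event, a workable route is a 30-minute PIP5K inhibitor dose series against vehicle, with PI checked again and a second compound for confirmation.

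Consider compensation only if PIP2 holds against a validated denominator. Otherwise, report redundancy as undetermined and set up the inhibitor series.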